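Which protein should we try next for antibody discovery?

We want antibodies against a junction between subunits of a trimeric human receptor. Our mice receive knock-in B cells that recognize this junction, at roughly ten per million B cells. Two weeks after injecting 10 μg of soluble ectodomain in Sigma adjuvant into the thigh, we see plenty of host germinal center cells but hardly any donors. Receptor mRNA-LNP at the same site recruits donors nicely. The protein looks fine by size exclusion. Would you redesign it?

I would first put the existing protein into the peritoneum and examine the spleen. So far, you know only that one way of delivering it failed.

Using one injection site feels controlled, but it can handicap one format. Soluble HIV Env apex trimer in your adjuvant can appear inert in muscle even though the identical dose primes intraperitoneally. That epitope needs an intact trimer, as yours probably does. Whether the trimer actually comes apart after injection is unknown, and other formulations work well in muscle, so you need to check both routes for your receptor.

Start with fresh recipients, using a few spares to confirm precursor frequency in the spleen. Immunize 24 hours after transfer. Per mouse, combine 10 μg of protein in 100 μL of PBS with 100 μL of Sigma adjuvant and mix for 25 minutes or longer. Inject the full 200 μL intraperitoneally, holding a 26–27G needle at about 30° in the lower right abdomen.

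Alongside, repeat your intramuscular protein group as a route control. Give another group 10 μg of mRNA-LNP in 100 μL total into the thighs, provided your animal protocol permits that volume.

Harvest spleen after abdominal injection and inguinal nodes after thigh injection. Day 8 catches early protein priming, day 13 lets you compare formats, and day 42 shows whether the cells persist. Score the donor percentage among germinal center B cells, and confirm specificity using the receptor probe and a version lacking the junction epitope.

Don't take comfort from those host germinal centers, which could be responding to any part of the protein. Believe a negative only after checking junction-specific serum IgG and an intraperitoneal positive control with around 100 precursors per million. Very rare or low-affinity precursors may respond weakly even by this route.

If donors appear in splenic germinal centers, your construct can prime and you may not need a redesign.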